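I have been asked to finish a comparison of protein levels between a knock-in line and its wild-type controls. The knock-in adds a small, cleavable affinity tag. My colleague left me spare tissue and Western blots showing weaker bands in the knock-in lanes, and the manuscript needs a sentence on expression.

Band intensity compares abundance only when both forms are detected equally, and even a small tag can smear normal amounts into an apparently significant deficit. That sentence will have to wait. I'll incubate undenatured lysates of both genotypes with and without the protease, confirm that the tag is completely gone, and blot them together using an antibody against the retained portion. My estimate will be mean knock-in signal over mean wild-type signal in the cleaved lanes, normalized to loading. Some tags really do lower expression, so I'll cross-check by immunostaining.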